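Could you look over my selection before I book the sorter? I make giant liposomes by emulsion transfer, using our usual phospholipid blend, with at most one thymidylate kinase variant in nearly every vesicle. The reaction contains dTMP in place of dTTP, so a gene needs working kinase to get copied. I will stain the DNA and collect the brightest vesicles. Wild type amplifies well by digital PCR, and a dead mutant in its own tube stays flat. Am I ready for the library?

First find out whether the dead mutant stays flat beside wild type. Nucleotides can escape liposomes despite their charge, so a vesicle holding one useless gene could brighten on its neighbors' output and be collected.

Start with about 30 mol% cholesterol, reducing your phospholipids proportionally. It packs the bilayer more tightly and slows escape.

Make wild-type and mutant vesicles separately, since pooling the DNA would confuse shared vesicles with shared nucleotides. Incubate each alone and mixed 1:1, with DNase outside. Inactivate the DNase before lysis, then count each template by specific digital PCR. Amplification is final copies divided by initial copies. If the mutant amplifies more in company, it is being fed.

Replicate this with and without cholesterol. Choose the membrane with the highest ratio of wild-type to mutant amplification in the mixture, provided you recover enough active DNA. That comparison matters because support for 30% is limited, and emulsion transfer may incorporate less cholesterol than you supply. Finally, confirm enrichment by sorting vesicles made from premixed templates, and budget for several rounds.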